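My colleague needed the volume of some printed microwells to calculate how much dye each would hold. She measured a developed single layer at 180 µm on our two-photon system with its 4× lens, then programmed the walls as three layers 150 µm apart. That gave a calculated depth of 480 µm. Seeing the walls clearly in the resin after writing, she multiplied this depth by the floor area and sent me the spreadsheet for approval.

**Review:** The volume should wait, because 2 × 150 + 180 gives the depth only if the walls come through development intact. Their 30 µm overlap may consist of poorly cured material, and seeing them in resin does not show that they will hold. They could slump, split or disappear in solvent. Walls may need layers around fivefold closer, though both that figure and the explanation are tentative.

I would ask her to make 480 µm test blocks with layer separations from 10 to 150 µm, at several exposures known to leave single layers intact. She should use the wells' line pitch, substrate coating and developer, then check the blocks' profiles. The separation to keep is the largest that reproducibly leaves them whole and close to 480 µm.

She should not expect more laser power or a slower pass to save an excessive separation. If the extra layers take too long, she can test quicker scanning.

After reprinting, she should compare the wells before and after development and calculate volume from their developed depth and floor area.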